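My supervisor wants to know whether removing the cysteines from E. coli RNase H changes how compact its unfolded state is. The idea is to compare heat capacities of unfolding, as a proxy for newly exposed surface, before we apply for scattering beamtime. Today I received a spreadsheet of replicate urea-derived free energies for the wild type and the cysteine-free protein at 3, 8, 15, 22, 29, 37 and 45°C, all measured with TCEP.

A quick fit could have me announcing a compact unfolded state that the wild type does not have. Its apparent ΔG stalls below 15°C while the variant's keeps falling, and TCEP does not prevent this. Including those rows would depress only the wild type's ΔCp, which I might misread as less surface exposed on unfolding.

I will begin with 15 to 45°C for each protein, fitting ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, Ts marks the stability maximum, and ΔHs is the enthalpy at Ts. Next I will compare the 3 and 8°C rows with each extrapolation, keeping those that agree and documenting the exclusion of those that deviate systematically beyond replicate and prediction uncertainty. I expect the wild-type estimate to grow and then level out as the cutoff moves up.

Then I can bootstrap the difference between the proteins. Only a gap that survives changes of cutoff belongs in the beamtime proposal. The cold anomaly has no established mechanism, so it cannot itself demonstrate compactness.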